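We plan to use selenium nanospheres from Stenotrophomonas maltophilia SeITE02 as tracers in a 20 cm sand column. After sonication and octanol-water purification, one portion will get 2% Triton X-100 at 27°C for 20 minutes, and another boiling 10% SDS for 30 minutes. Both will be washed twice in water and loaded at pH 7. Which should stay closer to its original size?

Your question asks the strength of a wash to predict the stability of what is left. When a mixed coating keeps particles apart, its components need not contribute equally. A treatment that disturbs a small, essential fraction can do more harm than one that carries off plenty of loose material.

Your coating is the lipid-rich bacterial cap. Triton may disrupt its stabilizing inner layer, while SDS may stay behind and supply charge, though neither mechanism is proven. If you assumed that the Triton portion was unchanged, you could load clusters and blame their retention on the sand.

Expect Triton to remove less cap, yet to increase diameter, possibly more than SDS does. I can't predict the SDS portion. Even in this strain, it can show no significant change or grow stepwise as cap is lost, and nobody knows why.

Results are mixed between laboratories, so check before loading. Split three independent batches into untreated, Triton and SDS portions. Measure lipid, protein and carbohydrate per milligram of dry particles, and separately measure diameter, polydispersity and zeta potential in water. Confirm any clustering by electron microscopy across several fields.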